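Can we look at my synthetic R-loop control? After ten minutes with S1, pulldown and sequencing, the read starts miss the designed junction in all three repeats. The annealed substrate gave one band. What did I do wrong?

Probably nothing beyond the choice of enzyme. S1 can misplace the boundary even on a properly annealed substrate, possibly by attacking the hybrid. I'd switch to mung bean nuclease, which removes the displaced strand and cuts the junction while largely sparing the hybrid. Digest 10 ng of substrate with 20 U for ten minutes at 37°C, then purify, pull down and sequence as before. Read starts should pile up at the junction, though precision may vary with substrate and supplier.

Meanwhile, plot both ends of your existing reads against the design, separately for each strand.

1. Starts scattered inside the hybrid suggest overdigestion, because S1 nibbles ends that breathe, especially AT-rich ones. If you must keep S1, try tenfold less enzyme at room temperature with about 300 mM NaCl, though gentler digestion may not rescue it. Stop with excess EDTA and purify immediately, without heat inactivation.
2. Starts outside the hybrid suggest incomplete digestion. Use more enzyme and check that the S1 buffer is near pH 4.5 with zinc, since carried-over EDTA inhibits it. If your design has duplex DNA flanks, S1 can remove the displaced strand yet leave those attached.
3. A sharp, constant offset suggests library preparation or analysis. Check fixed trimming, soft clipping, coordinate conventions and which mate reports the junction. Some single-stranded kits add a low-complexity tail, and the recommended trimming can remove real bases too.
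4. Starts spread throughout suggest fragmentation or degradation. Omit any sonication after digestion, since it creates new ends, and check the RNA on a denaturing gel.

The quickest bench test is to run the mung bean digest alongside ten-minute digests with no S1 and with 0.1, 0.3, 1 and 3 times your current amount. Run the products on a denaturing polyacrylamide gel beside an oligo matching the expected protected DNA. A wrong size implicates digestion or substrate design, while the right size points downstream. Putting that oligo directly through library preparation tests the kit and pipeline together. Also confirm that RNase H changes your original band, since plain duplex would give one band too.

If mung bean nuclease still leaves a spread of a few bases, report that as your resolution and carry on. For a larger persistent miss, check the actual junction by non-denaturing bisulfite footprinting.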